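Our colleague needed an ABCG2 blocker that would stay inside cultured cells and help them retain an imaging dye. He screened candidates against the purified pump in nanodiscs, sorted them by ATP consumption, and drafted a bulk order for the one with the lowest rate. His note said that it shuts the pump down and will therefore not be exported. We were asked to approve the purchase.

Hold the order until he has measured the candidate's own uptake into ABCG2 vesicles, with and without ATP, and checked dye retention in cells. He should also repeat the ATPase assay in liposomes.

His ranking could reward an exported compound. Topotecan is pumped and boosts hydrolysis in liposomes, but it brakes the faster nanodisc enzyme, probably by hindering closure. Estrone-3-sulfate, a smaller cargo, accelerates that same enzyme, so substrates can land on either side of its high baseline. How often this happens is unknown, so his candidate needs its own test.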